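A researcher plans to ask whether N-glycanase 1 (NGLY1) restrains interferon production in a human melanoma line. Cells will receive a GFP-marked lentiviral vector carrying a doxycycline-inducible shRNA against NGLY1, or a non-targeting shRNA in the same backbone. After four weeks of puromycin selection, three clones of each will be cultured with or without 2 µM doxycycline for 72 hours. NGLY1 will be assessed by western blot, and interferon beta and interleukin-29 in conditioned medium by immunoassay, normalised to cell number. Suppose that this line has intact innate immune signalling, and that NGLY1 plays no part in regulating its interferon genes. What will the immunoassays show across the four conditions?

Let's start with what the antibodies detect: interferon beta and interleukin-29 protein accumulated in the medium. GFP and doxycycline won't mimic these, so a real rise needs something to activate innate sensing. With NGLY1 ruled out, what else could do that?

We should consider the hairpin, because this line can respond to double-stranded RNA, and a sequence-specific effect would escape the non-targeting control. To mislead us, it would have to drive measurable secretion across the NGLY1 clones. But a short hairpin expressed from an integrated vector is processed much like a cellular microRNA, and its stem is far too short for efficient MDA5 activation. RIG-I activation or silencing of an interferon repressor can occur with particular constructs, but these are exceptions, and nothing here points to one.

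Could the procedure raise the background or hide a signal? Any response to transduction should have faded over four weeks. Doxycycline at 2 µM is roughly 1 µg/ml, an ordinary induction dose. It can mildly affect mitochondria and growth, but is unlikely to trigger substantial interferon release, and we have both a treated non-targeting control and normalisation to cell number.

So we expect all four conditions to show similar baseline levels of both interferons, quite possibly at or below the detection limit, with some clonal scatter and no reproducible rise on induction. The western blot should show NGLY1 falling in the doxycycline-treated NGLY1 shRNA clones, while their interferon readings stay flat.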